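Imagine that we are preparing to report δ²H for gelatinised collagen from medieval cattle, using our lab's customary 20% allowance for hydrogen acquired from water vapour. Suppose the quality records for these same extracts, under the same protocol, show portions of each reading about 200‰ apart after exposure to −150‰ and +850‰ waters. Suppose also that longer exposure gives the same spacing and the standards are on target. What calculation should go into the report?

Begin with the mixture in the capsule: δmeasured = (1 − f)δoriginal + fδexchanged. Changing the water alters only the last term, so the spacing between portions equals f × α × the spacing between waters, where α describes fractionation. With α stated as 1 for this illustration, f = 200 / 1000 = 0.20.

Trouble arises when f is imported from someone else's procedure. Gelatinised collagen from hyperarid sites, for instance, shows only about 6% exchange after two hours at 60°C in an online, evacuated system, and applying 20% there overcorrects. Since outcomes depend on the laboratory, each one has to verify its own figure.

Here the records provide exactly that verification. The 20% belongs to these extracts and this protocol, and it holds steady with time. Replacing it with 6% would introduce the very error that measuring avoids.

Rearranging gives δoriginal = (δmeasured − 0.20δexchanged) / 0.80. A portion reading −70‰ after the light water would therefore yield (−70 + 30) / 0.80 = −50‰. Go ahead with the 20% correction.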